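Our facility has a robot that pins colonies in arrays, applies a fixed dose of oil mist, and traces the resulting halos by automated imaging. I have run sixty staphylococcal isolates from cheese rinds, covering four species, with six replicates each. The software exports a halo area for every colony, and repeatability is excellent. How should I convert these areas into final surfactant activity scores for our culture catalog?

A halo records how far a surfactant moves as well as how active it is, whichever instrument traces it. Your species may make different peptides, and poorly soluble ones seem to remain near the colony. The robot could therefore underrate the same isolates in all six replicates.

Give the catalog a second column based on colony extracts. Grow parallel arrays from at least three independent cultures, leaving one set unsprayed. Transfer each unsprayed colony into 500 µL of sterile water, vortex for 10 seconds, and equalize optical density where growth differs. Dispense 20 µL onto flat Parafilm and image each drop after one minute. Using water and 1% SDS controls, score the diameters as (sample − water) / (SDS − water). This reading does not depend on crossing agar.

Export the halos as edge-to-edge widths and plot the scores against them. The usual size of the bias has not been established, so include all sixty isolates and repeat those that disagree. List halo width as surface reach and drop spreading as recoverable activity, keeping the columns separate.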